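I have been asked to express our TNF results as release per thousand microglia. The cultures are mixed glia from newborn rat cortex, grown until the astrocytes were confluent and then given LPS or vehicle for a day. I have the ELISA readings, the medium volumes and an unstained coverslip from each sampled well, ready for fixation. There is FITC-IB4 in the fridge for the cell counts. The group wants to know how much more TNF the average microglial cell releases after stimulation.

My answer depends on the denominator, so I should count with Iba1. On an astrocyte layer, IB4 can light up round, activated microglia while ramified ones fade into the background. A lower threshold would admit that background too. If half the vehicle cells went uncounted, their apparent release per cell would double. The LPS wells, with more round cells, would be counted more completely, and I would understate the stimulation.

I will fix in 4% paraformaldehyde for 25 minutes, permeabilize with 0.1% Triton X-100 and block in 2% donkey serum for two hours. All sister coverslips will go into rabbit anti-Iba1 together, overnight at 4°C. I will titrate first on spare untreated cultures, starting at 1:800, until thin processes show clearly. Next come an hour in Cy3 secondary, FITC-IB4 in calcium-containing buffer and a nuclear counterstain.

I need at least ten random fields per culture, taken at fixed settings and chosen without viewing the lectin. Every nucleus inside an Iba1-positive body counts, whatever the cell's shape. Multiplying that density by the growth area estimates the microglia per well. Release per thousand cells is then 1,000 × TNF concentration × medium volume ÷ microglia per well, assuming that microglia supply the TNF.

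I will also report round, IB4-bright, Iba1-positive cells as a fraction of all Iba1-positive cells. For that count, I will set size and intensity limits against coded, hand-scored images and leave them unchanged. Any claim that these cells are activated will need support from a marker such as MHC II.

The evidence that IB4 misses cells is qualitative, so I cannot borrow a correction factor. To see the loss here, I will score vehicle images by lectin alone, reveal Iba1, and calculate the detected share separately for round and ramified cells.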